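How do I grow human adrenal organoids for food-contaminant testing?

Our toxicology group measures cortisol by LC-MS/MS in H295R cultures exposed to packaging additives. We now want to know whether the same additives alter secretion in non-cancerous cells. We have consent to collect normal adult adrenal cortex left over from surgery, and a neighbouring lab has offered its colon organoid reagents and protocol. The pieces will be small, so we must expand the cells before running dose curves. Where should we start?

Cortisol readings from these cultures come from mature cortical cells that have gathered into aggregates. Those cells have a limited ability to divide, whereas a colon stem cell can build a whole organoid alone. That probably explains why the colon lab's Matrigel domes transfer badly. Embedded adrenal cells grow adherently and most disappear at passaging, leaving little to dose. Keep yours in matrix-free suspension so that they can assemble.

1. Cover the wells of a 24-well plate with 1.6% Pluronic F-127 in PBS. Leave for two hours at room temperature and give two PBS washes.
2. Mince the cortex and incubate in 1,000 U/mL collagenase I at 37°C for 30 minutes. Quench with 10% serum and use a 70 µm strainer.
3. Supplement advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Per mL, add 200 ng WNT3A, 500 ng R-spondin1, 50 ng EGF, 50 ng FGF2, 25 ng FGF7 and 100 ng FGF10.
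4. Put roughly 30,000 cells in each well, in this medium alone.
5. Change it every three days, saving the aggregates. They should be floating within a week, and cells spreading on the bottom suggest faulty coating.
6. At every passage, divide cells recovered by cells seeded to choose that donor's split and schedule.
7. Run your exposures by passage three, since expansion falls off afterwards. Larger experiments need more starting wells.

Before dosing, verify that ACTH increases cortisol. Most cells should stain for NR5A1 and CYP11B1, few for SULT2A1 and almost none for CHGA, with abundant lipid droplets.

The model is mainly fasciculata-like, so do not assume it reports aldosterone effects. The case against Matrigel is qualitative and comes from a single lab. You can check any matrix on a spare aliquot by comparing recovery after passaging.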